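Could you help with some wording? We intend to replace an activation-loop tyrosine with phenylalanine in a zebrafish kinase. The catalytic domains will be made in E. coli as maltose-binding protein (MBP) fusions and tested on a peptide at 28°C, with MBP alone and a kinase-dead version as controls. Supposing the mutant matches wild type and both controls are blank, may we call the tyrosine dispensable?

Every active sample would have the same large partner attached. Such a partner can supply what an alteration takes away, and testing it alone won't reveal that, since the help shows only in combination. Bacterial microscopists meet this when a protein fragment reaches its destination with the fluorescent tag mCherry but not with a strictly monomeric one. The tag probably pairs up weakly, replacing a pairing domain that was cut off.

Your mutant might likewise be leaning on MBP, perhaps for stability, in which case you would overestimate its activity and dismiss a useful residue. I can only suspect this for zebrafish. But in one plant kinase, this kind of mutant is active with MBP and almost dead with GST, whereas wild type works with either. Nobody knows which tag is the better guide.

As planned, you could say only "active as an MBP fusion", provisionally. To say more, prepare wild type, mutant and dead control with both tags, and strip the tag from a portion of each. Compare background-corrected initial rates at equal molarity, and call the substitution tolerated only if activity survives in all versions.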